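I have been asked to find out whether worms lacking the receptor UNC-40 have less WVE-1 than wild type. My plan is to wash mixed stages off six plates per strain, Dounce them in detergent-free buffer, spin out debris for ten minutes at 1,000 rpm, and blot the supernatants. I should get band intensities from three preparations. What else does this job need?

It needs the material I was about to throw away. Even that gentle spin can pellet over half the WVE-1 from *unc-40* nulls, more than twice the wild-type share. Equal totals would then look like a loss of about half, and replicates would repeat the error. So I will save uncleared homogenate, resuspend each pellet to its supernatant's volume, and blot equal volumes of all three. Pellet plus supernatant should match the input. I will judge abundance from the uncleared lanes and use the other two to see what my spin removed.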